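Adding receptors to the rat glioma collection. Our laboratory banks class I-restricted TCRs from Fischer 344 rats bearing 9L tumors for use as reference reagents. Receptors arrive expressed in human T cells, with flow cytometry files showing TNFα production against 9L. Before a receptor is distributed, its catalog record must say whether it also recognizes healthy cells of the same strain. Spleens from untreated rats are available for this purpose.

Base the record chiefly on CD107a, with TNFα measured in the same wells. The cytokine stain that identified a tumor response can be nearly blank against normal cells that the receptor does recognize. The likely explanation is that sparse antigen triggers granule release more readily than cytokine synthesis.

1. Supply rat CD8α and CD8β with the TCR, so that a mismatched coreceptor does not hide weak recognition.
2. Prepare medium, 9L, fresh spleen and cultured spleen wells for the candidate and several irrelevant receptors. Dye-label the spleen cells so that rat T cells can be excluded. Culture may induce self-antigens, although that is unproven.
3. Dilute a known peptide stepwise onto spleen cells and test its matching TCR. The readout gap is known from only a few mouse receptors, so this is your check of how it applies to rat receptors. One high dose reveals nothing about sensitivity.
4. Put fluorescent anti-human CD107a in the wells from the beginning, because the protein visits the surface only briefly.
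5. After one hour, add brefeldin A to retain TNFα and monensin to preserve the internalized antibody's signal.
6. At five hours, stain for viability, human CD8, rat CD8, rat TCR and intracellular human TNFα. Count only live, undyed human cells with the introduced receptor and coreceptor, since other cells distort the percentage.
7. Subtract each marker's own background, using whichever is higher of the candidate in medium or irrelevant receptors on matching targets. Record self-reactivity when either remainder reproducibly exceeds three standard deviations of the negative controls. CD107a needs no support from TNFα. Their baselines differ, so do not share a fold-change cutoff.
8. Block MHC class I to confirm that faint responses reflect antigen recognition.
9. Enter "provisionally tumor-specific" only if both markers are negative on spleen and the controls pass. Name the tissue tested, because other organs display other peptides.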